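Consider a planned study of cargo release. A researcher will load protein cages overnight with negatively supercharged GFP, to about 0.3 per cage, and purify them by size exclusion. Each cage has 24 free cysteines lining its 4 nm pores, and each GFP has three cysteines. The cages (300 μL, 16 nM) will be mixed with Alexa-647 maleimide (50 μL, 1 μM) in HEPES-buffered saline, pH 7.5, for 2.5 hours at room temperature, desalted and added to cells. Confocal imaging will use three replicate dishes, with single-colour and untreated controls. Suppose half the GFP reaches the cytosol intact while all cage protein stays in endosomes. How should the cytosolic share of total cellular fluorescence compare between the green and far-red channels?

The dye is added after loading and can pass through 4 nm pores, so it could label GFP as well as the cage. Released cargo would then carry far-red signal into the cytosol.

The amounts make this minor. There are 4.8 pmol of cages, carrying about 115 pmol of cysteines, against roughly 1.4 pmol of GFP, carrying 4.3 pmol. The 50 pmol of dye is limiting, and GFP supplies under 4% of the thiols. Even with equal reactivity, releasing half the GFP would move only about 2% of the bound dye into the cytosol. GFP's native cysteines are poorly accessible, so the true figure is probably lower.

The cytosolic share should therefore be much larger in green than in far-red. Roughly half the green fluorescence should be diffuse, or somewhat more because acidic endosomes dim the GFP left behind. Far-red should remain almost entirely punctate, with a cytosolic share of a few percent at most.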